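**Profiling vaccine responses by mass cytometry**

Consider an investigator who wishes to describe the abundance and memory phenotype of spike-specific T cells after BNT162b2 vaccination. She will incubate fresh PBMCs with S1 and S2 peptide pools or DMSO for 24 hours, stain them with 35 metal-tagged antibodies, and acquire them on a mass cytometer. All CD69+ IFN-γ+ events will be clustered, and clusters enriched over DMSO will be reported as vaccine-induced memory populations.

The length of the culture determines which cells contain IFN-γ, whichever instrument reads them. Eight hours of spike stimulation reveals conventional T cells alone. By 24 hours, a secondary response dependent on IFN-γ receptor signalling has made bystanders the majority, with MAIT, γδ T and NK cells among them. Since this response follows peptide recognition, their clusters will be enriched over DMSO just as memory clusters are. CD69 offers no protection, as it also marks activated MAIT cells.

The investigator should therefore stop the culture at eight hours. Each well of a 96-well U-bottom plate receives 10^6 cells and both pools at 1 μg/ml apiece, or the equivalent DMSO at less than 1% v/v. Brefeldin A at 5 μg/ml and monensin at 2 μM are present for the second half. CD4 and CD8 T cells are then gated normally and their control frequencies subtracted.

Where another readout demands 24 hours, a large panel readily accommodates lineage separation. In that case, select CD3+ cells, remove the TCRγδ+ and Vα7.2+ CD161-high populations, and cluster the IFN-γ+ CD4 and CD8 cells that are left.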